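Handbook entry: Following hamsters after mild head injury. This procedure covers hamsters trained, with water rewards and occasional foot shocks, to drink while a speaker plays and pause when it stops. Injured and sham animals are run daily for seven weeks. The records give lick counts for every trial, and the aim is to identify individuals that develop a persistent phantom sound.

Licks in quiet arise when an animal hears something or no longer expects a penalty. Withdrawing shock introduces the second cause, making even shams look affected.

1. Finish training with the lowest one-second shock that interrupts drinking, applied to no more than half of quiet licks. Exempt the first two seconds, and stop at two shocks per preceding band or ten overall. Sparse punishment lets tinnitus-like licking show.
2. Take the upper limit of four stable sessions as the cutoff, to allow for ordinary variation.
3. Carry exactly these shock settings through all seven weeks in both groups. This matters most, because the cutoff applies only under the conditions that produced it.
4. Score licks per quiet trial by preceding band. Drop lick-free runs that start on a sound trial, since idleness resembles suppression.
5. Require consistent elevation in at least one band during weeks five to seven, because early changes may pass.
6. Confirm stable shams and unchanged drinking during sound. Support comes from noise-exposed rats, and head injury could itself impair restraint.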